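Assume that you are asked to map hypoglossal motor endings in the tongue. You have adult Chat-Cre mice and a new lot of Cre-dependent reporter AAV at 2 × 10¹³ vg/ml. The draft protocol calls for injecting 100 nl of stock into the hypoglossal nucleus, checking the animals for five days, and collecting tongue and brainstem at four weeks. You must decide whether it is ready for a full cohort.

**1. The usual practice is to accept a dose once mice recover from surgery. What can that miss?**

It can miss delayed toxicity. In the mouse ventrolateral medulla, bench experience shows that AAV can cause a sudden, unexplained decline two to three weeks after injection. Whether this extends to the hypoglossal nucleus is an open question, which makes it worth checking your lot there.

**2. How would you check?**

Start a few Cre-positive mice on a tenfold dilution. Each receives 2 × 10¹² vg/ml × 100 nl × 10⁻⁶ = 2 × 10⁸ vg. To learn whether that dose is tolerated, assess weight, breathing and activity every day for all four weeks, with humane endpoints in place. Then immunostain brainstem and tongue for the reporter and a neuronal marker.

**3. How does the outcome determine your next step?**

After late decline or neuron loss, try a smaller dose or another lot or promoter. With healthy but unlabeled mice, verify targeting and staining before using more virus. With healthy mice and labeled endings, adopt that dose and daily monitoring for the cohort.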